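A stem cell biologist would naturally assume that more inflammatory signalling means more cells glowing with its fluorescent reporter. Yet in ageing mice, the glowing fraction of blood stem cells can shrink while signalling rises. Possibly weak activity goes undetected, and strongly activated cells mature and leave the population being counted.

Microscopists meet something similar when following a receptor for the immune messenger IL-10. It is seldom seen in compartments bearing the marker LC3, probably because its visits are brief. Slow trafficking and degradation with a drug, and substantial overlap appears. In both cases, a head count depends on length of stay as well as arrivals.

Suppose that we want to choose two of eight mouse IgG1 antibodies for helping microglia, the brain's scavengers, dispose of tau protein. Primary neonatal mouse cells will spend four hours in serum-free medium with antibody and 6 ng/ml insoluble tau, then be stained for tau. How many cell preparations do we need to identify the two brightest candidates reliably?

This too is a head count. Tau is the visitor, the cell is the place being watched, and digestion in lysosomes is the way out. If antibodies change the length of stay, extra replicates could simply make us more confident in the wrong pair.

The direction has to be learned from the cells themselves. Here, IgG1 antibodies that engage the cells' Fcγ receptors can reduce staining to about 0.3–0.7 of control. Without that engagement, staining is about twice control, probably because tau still enters but is poorly digested. The brightest candidates may be the worst clearers. Nor will the microscopists' drug give a clean uptake score, since it may block breakdown only partly and can itself alter trafficking.

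Use three independent preparations, each covering 0.01–10 µg/ml antibody. Within each, divide tau spot area per viable cell by the value for a matched irrelevant antibody, and favour the greatest lowering. Then retest the best two with Fcγ receptors blocked, which should bring the staining back.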